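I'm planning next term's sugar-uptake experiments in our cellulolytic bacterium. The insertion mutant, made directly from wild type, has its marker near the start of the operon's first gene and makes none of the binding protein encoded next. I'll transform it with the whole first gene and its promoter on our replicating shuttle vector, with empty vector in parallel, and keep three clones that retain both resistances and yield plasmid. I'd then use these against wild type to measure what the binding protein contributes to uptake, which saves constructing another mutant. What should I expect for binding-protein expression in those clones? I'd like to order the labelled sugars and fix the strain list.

The missing binding protein suggests that the insertion is polar. On the textbook reading, supplying the first gene from a plasmid restores only that gene's product, leaving the downstream gene silent. A second mutation is a less likely explanation, since the strain came directly from wild type. The first gene might encode an activator, but that would help only if transcription could bypass the insertion.

The textbook reading also assumes that the plasmid stays separate from the chromosome. Here it carries the promoter and the whole first gene, and the host is presumably recombination proficient. Because the marker lies near the start, most of that gene provides homology downstream of the insertion. A single crossover there would place the plasmid's promoter and an intact first gene directly ahead of the chromosomal binding-protein gene, rebuilding a functional operon.

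The proposed checks would not exclude this. Such an integrant keeps both resistance markers, and free plasmid can still be recovered from coexisting copies or other cells in the culture. The empty vector lacks the homology, so it would remain negative and make the restoration look like ordinary complementation. Three clones offer limited protection, because each has the same opportunity to recombine, and growth on a sugar requiring this transporter would enrich even rare recombinants.

There is therefore a substantial risk that the binding protein will reappear in some or all clones, possibly at varying levels, although the frequency cannot be predicted. Comparison with wild type could then wrongly suggest that it contributes little. These clones should not be fixed on the list as binding-protein negatives. The sounder plan is to construct an in-frame deletion of the binding-protein gene, which also spares any downstream genes, and confirm loss of the protein by immunoblot before ordering the labelled sugars.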